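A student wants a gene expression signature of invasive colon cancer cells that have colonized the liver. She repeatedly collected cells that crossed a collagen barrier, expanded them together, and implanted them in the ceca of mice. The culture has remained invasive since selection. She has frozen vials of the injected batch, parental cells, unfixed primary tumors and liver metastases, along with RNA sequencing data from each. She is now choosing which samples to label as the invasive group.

1. Why might labeling by injected line give the wrong signature?

Even a stably invasive culture can contain many parental-like cells. If they founded the metastases, the signature would describe their descendants.

2. What should she measure first?

She should find an inherited marker, such as a distinct DNA-content peak, and compare the selected population's fraction in the inoculum with its fraction among human cells in every lesion. A second marker should confirm ancestry.

3. Which metastases belong in the invasive group?

Those dominated by the selected lineage qualify. If none are, these bulk data cannot supply her signature.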